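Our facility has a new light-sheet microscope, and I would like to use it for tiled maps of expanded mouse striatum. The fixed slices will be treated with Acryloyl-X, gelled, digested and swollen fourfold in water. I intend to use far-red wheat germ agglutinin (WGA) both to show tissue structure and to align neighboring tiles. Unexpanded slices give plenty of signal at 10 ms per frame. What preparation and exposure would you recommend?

Change the label before choosing an exposure, because a light sheet cannot recover dye that has left the gel. WGA has few lysines for Acryloyl-X to grip, and poor retention would leave your tiles with little to align. Scaling 10 ms by 64 accounts only for dilution, and antibody retention values will not supply the missing factor.

As a first attempt, permeabilize mildly and give the slices biotinylated WGA overnight at 5–20 µg/mL. Wash, apply acrylamide-modified streptavidin overnight at 10–20 µg/mL, and wash again, keeping all solutions biotin-free. Only then anchor and gel, so that the streptavidin is built into the network at the stained sites. Digest, rinse away the protease, and soak overnight in about 1 µM far-red biotin-coupled fluorophore. Wash and expand.

Findings from other laboratories are inconsistent, so image a few test tiles beside a directly labeled gel and one lacking WGA. Pick the exposure from those expanded samples. Check the middle of each slice as well, and use thinner slices or longer incubations if it is faint.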